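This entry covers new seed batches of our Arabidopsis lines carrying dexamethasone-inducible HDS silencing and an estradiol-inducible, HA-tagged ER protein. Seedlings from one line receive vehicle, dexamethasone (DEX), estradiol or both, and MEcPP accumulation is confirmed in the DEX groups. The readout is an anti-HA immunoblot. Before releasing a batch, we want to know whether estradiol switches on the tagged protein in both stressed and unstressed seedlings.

1. Confirm what is being measured. When a transgene's effect on BiP3 or spliced bZIP60 is at issue, the parent given both inducers takes priority, because limited evidence indicates that estradiol itself can dampen their induction by MEcPP. Here the readout is the tagged protein, which only the construct can supply. The usual four treatments of one line are sufficient.
2. Germinate without estradiol, since it can stunt seedlings. Then treat all groups together with equal solvent concentrations, so that age and solvent are matched.
3. Harvest at least three plates per treatment at the same time, to show whether induction is reproducible.
4. Load equal protein and stain the membrane before probing, so that an empty lane cannot be blamed on loading or transfer.
5. Compare estradiol with vehicle, and both inducers with DEX alone. A band of the expected size appearing in each comparison shows induction under both conditions.
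6. Inspect the lanes without estradiol, because a band there suggests leakage. Release the batch if induction is consistent and background is low.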